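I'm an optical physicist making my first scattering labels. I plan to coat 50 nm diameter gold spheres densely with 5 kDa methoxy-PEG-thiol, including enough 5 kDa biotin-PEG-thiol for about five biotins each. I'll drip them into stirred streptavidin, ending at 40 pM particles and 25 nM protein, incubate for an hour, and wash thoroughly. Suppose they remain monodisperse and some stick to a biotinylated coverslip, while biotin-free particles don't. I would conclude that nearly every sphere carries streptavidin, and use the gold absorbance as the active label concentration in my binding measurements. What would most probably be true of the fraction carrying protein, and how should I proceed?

If five accessible biotins were distributed randomly per sphere, fewer than 1% of spheres would have none. The mixture provides about 625 streptavidins per particle, or 125 per nominal biotin, so protein supply is ample. An hour should suffice for exposed biotin, and adding particles into excess protein suppresses bridging.

The weak step is equating five biotins in the recipe with five usable ones. A densely coated sphere this size carries thousands of PEG chains, and incorporation need not match the feed. More importantly, the biotin chains are no longer than their neighbors. Their ends are distributed through the brush, and streptavidin must push polymer aside to take biotin into its deep pocket. Chain motion will expose some, but capture can be much slower than in solution. With so few biotins there is little margin: an average of one successful capture leaves 37% of spheres bare, and an average of half leaves 61% bare.

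Would the controls reveal that? Bare PEG spheres remain monodisperse and absorb essentially like labeled ones. Specific sticking shows that some particles work, but the coverslip selects those and says nothing about how many stayed in solution.

I therefore expect a mixture with a substantial protein-free fraction, possibly a majority. I am unsure of its size, but confident that these observations cannot establish nearly complete labeling. Using total gold would then make association look slower and affinity weaker.

Before measuring binding, I would deplete an aliquot with excess biotinylated magnetic beads until the supernatant absorbance stops falling, alongside an aliquot blocked with free biotin. The specifically removed fraction, multiplied by the gold concentration, is the active label concentration I would use.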